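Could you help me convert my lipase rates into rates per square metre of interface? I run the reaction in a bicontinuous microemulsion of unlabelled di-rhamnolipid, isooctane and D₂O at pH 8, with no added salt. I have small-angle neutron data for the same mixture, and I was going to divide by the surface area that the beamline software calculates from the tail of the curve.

Dividing now could understate your rate by roughly a third, because salt-free, charged di-rhamnolipid can add high-q scattering that inflates the area S/V. Evidence is limited, so check your curve. Subtract an independently fixed background, fit I = Kq⁻⁴exp(−q²t²), and seek a plateau in q⁴exp(q²t²)I against q. Also compare S/V with 14φ(1−φ)/d, using the Teubner–Strey peak period d and the oil fraction φ of oil plus water. With a plateau, call the normalised rate apparent. If a shoulder persists, discard the fitted area and use the geometric estimate, labelled model-dependent.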